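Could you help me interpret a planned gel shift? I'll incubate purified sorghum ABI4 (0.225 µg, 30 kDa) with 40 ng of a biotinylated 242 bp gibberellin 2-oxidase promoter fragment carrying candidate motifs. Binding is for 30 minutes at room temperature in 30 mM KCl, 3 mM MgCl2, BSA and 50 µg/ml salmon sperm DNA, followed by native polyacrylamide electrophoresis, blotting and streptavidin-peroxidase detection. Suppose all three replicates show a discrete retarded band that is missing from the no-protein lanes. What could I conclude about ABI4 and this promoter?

Let's follow the biotin, since that is what we detect. We start with about 0.25 pmol of probe and 7.5 pmol of ABI4, a thirtyfold protein excess. In the tube, probe can stay free, bind protein or aggregate. In the gel, aggregates stay near the well and unstable complexes fall apart into smears or free probe. Transfer may leave some complex behind, and peroxidase signal can saturate. These losses distort the bound fraction, but hardly create a discrete, protein-dependent band. Unusual DNA conformations or binding by BSA should also appear in the no-protein lanes, provided those contain the same buffer.

Could a contaminant carry the probe instead? It would have to bind a visible share despite the carrier DNA. That is unlikely with a clean preparation, and a supershift would check it.

Could ABI4 hold the probe without recognising a motif? Low salt and excess protein favour that. Assuming 20 µl, however, we have 1 µg of salmon sperm DNA, 25 times the probe mass, to divert indiscriminate binding. A discrete band under that competition suggests preference, although 242 bp offers many possible sites.

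We could therefore conclude that ABI4 binds this promoter fragment in vitro, making the gene a plausible direct target. We could not yet name the bound motif, quote an affinity or claim regulation in sorghum. To establish sequence specificity, we would compare unlabelled wild-type and motif-mutated competitors, expecting only wild type to remove the shift efficiently. Occupancy and regulation would need ChIP and expression or reporter evidence.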